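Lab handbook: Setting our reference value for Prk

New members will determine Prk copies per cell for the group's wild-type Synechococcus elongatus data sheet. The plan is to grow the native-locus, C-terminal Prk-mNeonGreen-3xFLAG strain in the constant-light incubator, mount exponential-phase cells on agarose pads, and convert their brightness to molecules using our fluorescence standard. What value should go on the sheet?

1. Confirm complete segregation and cassette removal by PCR. Untagged chromosomes make invisible Prk, while a cassette carrying another mNeonGreen may contribute unrelated signal.
2. Record the imaging result as copies in the tagged strain. Although the edit is scarless, expect this strain to hold around half as much Prk as its parent.
3. Pencil in double that result. Because this is only a first estimate, give limits that admit both an unchanged level and a drop much greater than half.
4. Raise replicate flasks of the strain and wild type together, so that growth conditions cannot explain a difference.
5. Probe a dilution series of each lysate with antibody against native Prk. Anti-FLAG cannot see the wild-type enzyme, and the dilutions show where the signal is linear.
6. Correct loading with a total-protein stain. Never use Gap2, which declines along with its tagged partner.
7. Divide the tagged signal by the wild-type signal. If the answer is about one, replace the pencilled figure with the original count. Otherwise, enter the original count divided by that answer.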